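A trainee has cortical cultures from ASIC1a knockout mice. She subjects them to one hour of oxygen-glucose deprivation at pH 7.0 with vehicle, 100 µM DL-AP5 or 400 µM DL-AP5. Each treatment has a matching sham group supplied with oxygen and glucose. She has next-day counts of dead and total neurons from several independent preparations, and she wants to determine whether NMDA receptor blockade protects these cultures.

**Question 1. What would a hasty verdict that the racemate spoiled this experiment get wrong?**

It would blame a channel these neurons lack. In cells expressing acid-sensing ion channel 1a (ASIC1a), L-AP5 enhances its current at roughly pH 6.6 to 7.2. Glutamate does likewise, and receptor blockers can increase its accumulation during deprivation. Wild-type cultures would therefore need pure D-AP5 and a comparison under ASIC inhibition. These cultures come from ASIC1a knockouts, so neither route can operate. She can treat DL-AP5 as an ordinary NMDA receptor antagonist, with her two doses supplying 50 and 200 µM of the D-isomer.

**Question 2. How should she analyze the counts?**

She should first check her records to confirm that pH, deprivation time and handling were matched across treatments. Next, she divides dead neurons by total neurons in each well and averages replicate wells within each preparation.

For each treatment, she subtracts the matching sham fraction from the deprived fraction, which gives the excess death caused by deprivation. She then calculates protection at each dose as excess death with vehicle minus excess death with AP5.

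Finally, she reports the mean protection and its confidence interval, using preparations as the independent units. Any significance test should preserve the pairing within preparations and allow for comparing two doses with one control. She should also inspect the shams for harm caused by the drug alone.

**Question 3. What may she conclude?**

A reliable reduction in excess death supports an NMDA receptor contribution in these cultures. If the intervals exclude a meaningful benefit at both doses, she can report that AP5 did not protect under these conditions. Wide intervals leave the question open. Her conclusion applies to knockout neurons at pH 7.0, and it requires neither a repeat with separate isomers nor an added ASIC1a inhibitor.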